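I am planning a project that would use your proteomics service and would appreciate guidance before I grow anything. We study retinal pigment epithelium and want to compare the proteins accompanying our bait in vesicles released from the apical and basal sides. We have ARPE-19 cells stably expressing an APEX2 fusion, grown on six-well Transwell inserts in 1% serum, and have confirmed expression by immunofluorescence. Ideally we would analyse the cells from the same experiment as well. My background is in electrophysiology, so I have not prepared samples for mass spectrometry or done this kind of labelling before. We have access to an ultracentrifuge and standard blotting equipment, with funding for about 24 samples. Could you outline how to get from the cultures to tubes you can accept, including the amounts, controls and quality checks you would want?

I would collect and pellet the apical and basal vesicles before labelling them, and label the cells separately on their inserts. Adding the reagents to the cultures can label the cells yet leave the vesicles blank, possibly because they are so dilute in the medium. Use your 24 samples for four independent cultures, each giving apical vesicles, basal vesicles and cells, with and without peroxide. Run a blot-only pilot first, including parental cells, because vesicle yield will be your main limitation.

Start with two to four plates per replicate, matured for at least four weeks. Check resistance, ZO-1 staining and dextran leakage, as ARPE-19 barriers are weak, often only 30 to 50 Ω·cm². Also test vesicle passage through a cell-free insert, since 0.4 µm filters can reduce basal recovery. Collect each side for 48 hours in 1% vesicle-depleted serum, pooling two or three harvests.

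Spin at 300 g for 10 minutes, 2,000 g for 20 minutes and 10,000 g for 30 minutes. Pellet at 100,000 g for 90 minutes, wash once and resuspend in a small volume of PBS, keeping everything cold. Blot for your fusion, CD81 or syntenin, and calnexin, which should be largely absent.

Split each preparation, incubate with 500 µM biotin-phenol for 30 minutes at 37°C, and give one half fresh 1 mM peroxide for one minute. Quench both with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then wash by pelleting, because free biotin-phenol competes for beads. Treat inserts likewise from both sides, after removing the medium. Lyse in RIPA with quenchers and protease inhibitors.

Aim for roughly 20 to 50 µg of vesicle protein and 0.5 to 1 mg of cell protein per sample. A streptavidin blot should show a peroxide-dependent smear. Check this in the vesicles themselves, as labelling in suspension is not assured. If it is faint, pool more inserts before spending samples. Alternatively, concentrate the cleared medium tenfold by ultrafiltration, precipitate with polymer and label the undisturbed pellet, though this carries more contaminants.

Freeze lysates at −80°C in low-binding tubes and ship on dry ice with blots, concentrations and buffer details. Confirm beforehand whether we or you will do the streptavidin capture, and the minimum input. Save a little of each lysate to compare bait levels, since unequal bait can mimic a polarity difference.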